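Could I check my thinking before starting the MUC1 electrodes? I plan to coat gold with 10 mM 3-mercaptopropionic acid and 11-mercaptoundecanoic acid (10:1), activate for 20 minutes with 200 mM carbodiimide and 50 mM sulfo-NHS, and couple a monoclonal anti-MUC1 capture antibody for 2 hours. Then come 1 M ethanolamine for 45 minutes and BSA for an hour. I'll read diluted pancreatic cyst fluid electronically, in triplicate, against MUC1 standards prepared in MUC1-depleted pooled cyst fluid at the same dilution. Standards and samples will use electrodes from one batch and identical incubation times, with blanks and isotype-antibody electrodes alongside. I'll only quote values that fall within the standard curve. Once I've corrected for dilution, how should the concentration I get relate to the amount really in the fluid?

The mixed thiol layer anchors the antibody, ethanolamine caps the leftover active esters, and BSA covers sticky patches. The signal then depends on captured MUC1 plus whatever the fluid itself does to the surface. Cyst fluid could foul the electrodes or hinder binding, but your standards contain that matrix at the same dilution, so those effects should largely calibrate out. An unusually sticky specimen would show up on the isotype electrodes. You have also matched batch and timing, and you aren't extrapolating. So I'd expect the dilution-corrected value to track the real concentration, expressed against your MUC1 standard, within ordinary replicate and calibration error.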